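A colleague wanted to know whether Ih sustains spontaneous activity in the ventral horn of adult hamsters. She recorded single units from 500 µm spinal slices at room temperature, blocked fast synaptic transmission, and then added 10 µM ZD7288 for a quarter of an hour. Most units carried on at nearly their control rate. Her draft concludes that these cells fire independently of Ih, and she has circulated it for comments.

The conclusion is premature, because much of the current was probably still present. Thick, cool spinal slices can require 70–90 minutes at this concentration before Ih is almost gone. She should repeat the experiment with a 90-minute application, taking rates from minutes 85–90. Since that duration is only thinly supported and may differ in hamsters, she should also follow Ih itself under voltage clamp, keeping cell depth, temperature and perfusion the same. The time at which block plateaus near completion should decide the exposure. Only then does continued firing suggest independence.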